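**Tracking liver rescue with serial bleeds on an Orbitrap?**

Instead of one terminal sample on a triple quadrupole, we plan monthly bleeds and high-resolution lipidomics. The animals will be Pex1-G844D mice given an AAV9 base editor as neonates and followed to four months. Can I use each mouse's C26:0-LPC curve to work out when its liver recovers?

**Best answer**

No. Throughout that window, C26:0-LPC stays at untreated levels in plasma and liver, while total liver C26:0 and histology approach normal. The concentration really is high, so sharper resolution and extra bleeds will not reveal the recovery.

Follow plasma phytanic acid over time instead. At necropsy, measure allele correction, fat staining and total liver C26:0 against vehicle-treated mutants and wild types matched for age and diet. Report the C26:0-LPC curves, but base your rescue call and any dose change on those other measurements.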